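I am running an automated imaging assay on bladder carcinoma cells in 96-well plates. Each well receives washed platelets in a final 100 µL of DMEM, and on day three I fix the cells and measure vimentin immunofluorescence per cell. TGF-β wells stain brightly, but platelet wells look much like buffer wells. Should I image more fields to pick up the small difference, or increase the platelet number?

Try adjusting free calcium first. Your platelets enter about 1.8 mM calcium and probably activate before touching the cells. That can reduce induction whether you read it by microscope or PCR, and extra fields would only measure the weakened signal more precisely.

Immediately before dispensing platelets to 2 × 10⁷/mL, add 0, 2, 3, 4, 5 or 7 µL of 50 mM EGTA, keeping the final volume at 100 µL. This spans 0 to 3.5 mM. Look for a peak around 2 mM, where chelator roughly balances calcium, and be prepared for induction to collapse past 3 mM. Give every concentration its own buffer and 20 ng/mL TGF-β controls. Add 200 µL of fresh medium at 24 hours, then rinse and fix on day three.

Use the concentration with the strongest platelet-induced staining that leaves both controls and the attached cell count unaffected. Score intensity rather than shape, because chelation can itself loosen junctions. This approach rests on limited mRNA evidence, so let your unchelated wells show whether it improves staining.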